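MitoTracker Green is meant to outline mitochondria so that their volume can be measured. Yet stained cells can show reduced activity of the mitochondrial enzyme succinate dehydrogenase, even after thorough washing, possibly because the dye binds thiols. A label placed in living material can change the function under study.

**Exercise**

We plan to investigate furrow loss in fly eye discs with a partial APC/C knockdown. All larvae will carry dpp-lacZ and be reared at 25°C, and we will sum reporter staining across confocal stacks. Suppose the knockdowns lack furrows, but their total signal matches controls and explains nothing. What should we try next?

**Solution**

Like the dye, dpp-lacZ sits inside the working system, so furrow formation, like enzyme activity, may read too low. We could end up hunting for the cause of a block that depletion alone doesn't produce. However, the dye's effect shows in ordinary cells, whereas this one must be sought in weakened tissue.

Though harmless in controls, dpp-lacZ can turn poor furrow progression into apparent failure of initiation, by an uncertain mechanism. Next, therefore, rear control and knockdown siblings with and without it, scoring furrow morphology and the neuronal marker Elav. Classify the defect in reporter-free discs, where posterior medial photoreceptors demonstrate initiation. Stain those discs for phospho-Mad to measure Dpp activity, and if that is unchanged, examine the opposing Wingless pathway.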